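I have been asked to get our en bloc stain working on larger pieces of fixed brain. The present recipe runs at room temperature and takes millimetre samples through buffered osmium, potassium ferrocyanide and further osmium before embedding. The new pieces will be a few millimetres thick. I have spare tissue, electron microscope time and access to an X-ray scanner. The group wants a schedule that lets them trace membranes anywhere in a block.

A schedule made by multiplying every time by the same factor could ruin the outer tissue. Ferrocyanide can extract osmium from the surface inward, and very long baths at room temperature can break a block apart. Leaving the time unchanged could undertreat the core, so this bath needs a decision of its own.

I can't rely on a universal cutoff either. Some labs find damage after roughly 12 hours, although 17–22 hours followed by more osmium can work well for 2 mm brain blocks. The difference is unexplained, and evidence on when damage starts is thin.

I'll first look for a validated protocol matching our samples. If there is one, I'll use it whole, with its rinses, temperatures and later osmium. Otherwise I'll run a pilot.

1. I'll estimate the osmium time from t₂ = t₁(x₂/x₁)², with t as time and x as depth, allowing about 22 hours in buffered 2% OsO4 for a 4 mm punch. I'll cut open a spare to confirm penetration.
2. I'll give matched pieces 1.5, 6, 12, 18 or 24 hours in buffered 2.5% ferrocyanide at room temperature, keeping everything afterwards identical.
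3. If practical, I'll secure one in a sealed vial of the solution and take an X-ray projection every minute. After correcting for illumination and bath background, I'll plot absorption by depth and time. I'll track height too, since 2% shrinkage in each dimension raises density about 6%.
4. Most importantly, I'll compare edge and centre by electron microscopy, because density doesn't prove membrane contrast. Pale rims, pallor around vessels or crumbling point to overexposure. A weak core points to insufficient time.
5. I'll adopt the shortest bath that works in both places.

If none does, my fallbacks have costs. Premixing osmium and ferrocyanide leaves a dense band, adding formamide evens that out but swells tissue, and ferricyanide appears to spare osmium but needs its contrast tested.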